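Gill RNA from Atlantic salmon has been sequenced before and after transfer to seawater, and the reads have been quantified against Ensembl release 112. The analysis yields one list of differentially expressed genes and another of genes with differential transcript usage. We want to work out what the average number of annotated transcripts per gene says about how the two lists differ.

Start with how a count arises. A pipeline has evidence for T isoforms but keeps at most C, so it records X = min(T, C). Thus X = C tells us only that T ≥ C. This salmon annotation appears to stop at C = 10, although a technical cause is unconfirmed. Verify the endpoint by tabulating the unfiltered annotation.

Let p be the fraction of a list at C, and let e be the average of T − C among those genes. Other genes lose nothing to the limit, so

mean(T) − mean(X) = p × e.

The richer list usually loses more, narrowing the gap. Because e is unknown, we cannot add the loss back.

Therefore, report p for each list and label the final bin "10 or more". Calculate means after removing those genes from both lists and their matching filtered backgrounds. Such means describe only genes below ten and are not necessarily less biased.

Since ceiling genes still outrank all others, run an expression-stratified permutation Wilcoxon test with them tied at the top, then without them. Disagreement means the conclusion rests on uncertain counts.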